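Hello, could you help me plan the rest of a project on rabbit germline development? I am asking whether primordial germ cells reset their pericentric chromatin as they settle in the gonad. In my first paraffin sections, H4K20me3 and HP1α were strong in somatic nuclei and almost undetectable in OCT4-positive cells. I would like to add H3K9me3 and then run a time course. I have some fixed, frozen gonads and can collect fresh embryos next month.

Hold the time course until you have compared preparations. In mice around E11.5, routine fixation can make germ cells seem to lose these marks while somatic cells stain normally, so your bright neighbours do not validate the negative. More fixation preserves the signal, whereas citrate retrieval alone may not. The mouse section evidence is slim and qualitative, and I cannot promise that rabbits behave alike.

1. Start with your frozen gonads, as H3K9me3 can be unreliable in paraffin. For new tissue, try the mouse condition of three hours in ice-cold 4% paraformaldehyde.
2. Thaw adjacent cryosections and wash away the embedding medium in PBS.
3. **Post-fix one set for 30 minutes at 37 °C**, for which 4% paraformaldehyde is sensible. Give the other set ten minutes at room temperature. This is your most important comparison.
4. Rinse in PBS and omit heat retrieval. Block in PBS with 2% BSA and 5% donkey serum for 30 minutes at room temperature.
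5. Incubate overnight at 4 °C with antibodies against each mark and OCT4, then add secondaries and DAPI. Include a secondary-only slide, especially if a primary was raised in rabbit.
6. Next month, digest fresh, pooled gonads in a trypsin-like enzyme, starting with six minutes at 37 °C. Wash in PBS with 5% serum, dry the cells slowly on slides covered with 1% paraformaldehyde and 0.15% Triton X-100 at pH 9.2, and stain these spreads.
7. Keep imaging settings identical, and compare cell types by mean intensity across whole nuclei and in above-background regions overlapping dense DAPI.

If longer fixation reveals germ cell signal and the spreads agree, adopt it for the time course. Claim loss only where both preparations lack the mark. Base your conclusion on the histone marks, because post-fixation only partly rescues HP1α in mice and spreading can extract it.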